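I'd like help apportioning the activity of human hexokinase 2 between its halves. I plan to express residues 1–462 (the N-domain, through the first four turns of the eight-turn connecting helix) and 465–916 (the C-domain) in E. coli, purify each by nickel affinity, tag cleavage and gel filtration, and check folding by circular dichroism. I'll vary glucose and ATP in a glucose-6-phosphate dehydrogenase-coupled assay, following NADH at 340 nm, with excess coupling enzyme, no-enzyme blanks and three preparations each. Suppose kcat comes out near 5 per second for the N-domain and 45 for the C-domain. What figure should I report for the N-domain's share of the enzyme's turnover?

The tempting calculation is 5 divided by 50, or 10%. For that to be a share of the enzyme's turnover, I need each fragment to work as fast alone as it does in the intact protein, so I want to look at where the cut falls.

The N-domain construct stops halfway along the connecting helix. That helix is a structural element which packs against the N-domain and helps position the parts that close around the substrates. Cutting it after four turns removes the continuation that stabilises it, and the new end is likely to fray. I could therefore have a soluble, folded domain with a badly weakened active site. Circular dichroism would barely register a few disordered turns among some 460 residues, and three preparations would reproduce the same defect. Blanks and excess coupling enzyme would only confirm that I had measured the fragment accurately.

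How large would that defect need to be? A twofold loss would already move the estimate from 10% to about 18%, and a ninefold loss would conceal equal contributions. Changes of that size are quite plausible when a supporting helix is truncated. Moreover, hexokinase 2 is known for having two substantially active halves, unlike hexokinase 1, so a ninefold gap makes me suspect the construct. Separation also removes any influence that the halves have on each other, which means the C-domain's rate may not carry over either.

I would not report a share from these data, and 10% is likely a substantial underestimate. I would report 5 and 45 per second as the turnover numbers of these particular fragments. To apportion activity, I would disable each site in the full-length enzyme, using D209A and D657A separately, and check that the two remaining rates add up to roughly the wild-type rate. I would also test an N-domain carrying the whole helix, to about residue 479, expecting it to recover considerable activity.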